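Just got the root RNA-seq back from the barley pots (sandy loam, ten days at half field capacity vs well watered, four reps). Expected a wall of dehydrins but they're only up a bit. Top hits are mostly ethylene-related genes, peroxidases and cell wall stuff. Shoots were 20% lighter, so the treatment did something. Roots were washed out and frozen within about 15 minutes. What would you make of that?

My best bet is that the roots were responding to harder soil more than to dehydration. Sandy loam can strengthen sharply as it dries, even when loosely packed, and ethylene signalling, peroxidases and wall remodelling are typical of impeded roots. Impedance also slows shoot growth. If your field capacity was measured in drained pots, half of it may still be fairly moist, which would fit the modest dehydrins.

The next candidate is the wash. Fifteen minutes is enough to induce touch and wound genes, and if the dry pots took more work, that becomes a treatment effect. Rehydration could also trim dehydrin transcripts, though I doubt it would erase a huge induction. Third, you may have sampled acclimated or recently watered roots, since topping up to weight rewets the upper layer each time.

Start with the data you have. Mostly early responders such as ERFs, WRKYs and JAZs, especially if they track wash time, suggest handling. Weak PP2C induction would support a mild water deficit. Then look at any spare roots or photographs: shorter axes with thickened tips favour impedance, whereas water deficit alone tends to thin them or leave their diameter unchanged. Push a penetrometer into pots packed the same way at both moisture levels. Readings of just 0.75 to 1 MPa can stunt wheat shoots, and barley may well be similar.

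Next time, cross the two watering levels with loose and firm packing, say 1.2 and 1.5 g/cm³, and measure soil and predawn leaf water potential. Check resistance in all four, as the loose, dry pots may harden too. If firm, wet soil reproduces the signature, impedance is likely, provided it drains well, since hypoxia also triggers ethylene responses. Harvest at a fixed time before watering, brush off the root tips and freeze them within two minutes, with a washed subsample for comparison. Running qPCR on half a dozen of your hits and two dehydrins should settle it before you pay for more sequencing. If you want water deficit with little hardening, use vermiculite.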